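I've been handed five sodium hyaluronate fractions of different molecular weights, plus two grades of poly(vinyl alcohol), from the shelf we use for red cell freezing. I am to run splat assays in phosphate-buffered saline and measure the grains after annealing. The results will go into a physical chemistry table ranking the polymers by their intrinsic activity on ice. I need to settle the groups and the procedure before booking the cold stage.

Hyaluronate makes me pause over whether to order blood. At about 136 kDa it looks inactive in buffer, yet it gives clearly smaller grains when 8% sheep red cells are present. That matters whenever someone uses a cell-free negative to dismiss recrystallization inhibition as the way an additive protects cells.

My table, though, ranks intrinsic activity. I want what each polymer does to ice by itself, and cells and their contents would confound that comparison. The ordinary assay is the right one.

1. I'll dissolve all seven polymers in one batch of saline at the same mass concentration, starting at 1 mg/mL. Salt affects grain growth, so the buffer has to match throughout.

2. I'll include plain saline as the blank and a known inhibitor to show that the rig can detect activity. Every sample gets at least three independent preparations.

3. For each splat, I'll let 6 μL fall about 1.5 m onto a slide cooled to −78 °C, then anneal it for 20 minutes at −8 °C. I'll mix up the running order so that drift during the day doesn't favor one polymer.

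4. At a fixed magnification, I'll measure the ten biggest grains in each field and average them, then average the fields for each preparation.

5. I'll express each result as 100 × polymer grain size ÷ blank grain size and report the spread among preparations. Lower percentages rank higher. If strong inhibitors are too close to separate, I'll repeat them at matched lower concentrations.

Any fraction that matches the blank while the positive control works will be entered as having no detectable intrinsic activity at that concentration. That is exactly the information the table asks for. I'll book the stage and run the whole series in saline without cells.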